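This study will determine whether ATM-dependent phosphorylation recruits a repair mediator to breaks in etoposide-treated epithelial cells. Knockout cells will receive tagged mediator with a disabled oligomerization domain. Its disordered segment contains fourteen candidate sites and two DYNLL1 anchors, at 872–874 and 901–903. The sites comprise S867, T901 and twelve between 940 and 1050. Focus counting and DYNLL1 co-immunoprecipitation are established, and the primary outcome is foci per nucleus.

The primary comparison will be between the parent and a mutant with alanines at the twelve distal sites. Residues 867–876 and 896–905 will remain unchanged, including neighbouring kinase-recognition residues. A fourteen-site mutant would be ambiguous, because a substitution five residues before an anchor can weaken DYNLL1 binding and compound a defect in the second motif.

Secondary comparisons will use S867A, T901A and S867A/T901A, each built from the parent. A mutant lacking both anchors will provide the binding-deficient reference. All constructs will retain the oligomerization defect, since an intact domain can conceal lost binding.

Recovered DYNLL1 will be normalized to precipitated mediator and expressed relative to the parent, before and after etoposide. Partial reductions will count as defects even when recovery exceeds the reference.

Preserved foci in the primary mutant will establish dispensability of those twelve sites for this outcome only. Joint loss of binding and foci will not be assigned to phosphorylation without further evidence. Because the footprints are predicted, any binding defect will be retested with unphosphorylated wild-type and mutant fragments, where a difference must come from the substitution itself.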